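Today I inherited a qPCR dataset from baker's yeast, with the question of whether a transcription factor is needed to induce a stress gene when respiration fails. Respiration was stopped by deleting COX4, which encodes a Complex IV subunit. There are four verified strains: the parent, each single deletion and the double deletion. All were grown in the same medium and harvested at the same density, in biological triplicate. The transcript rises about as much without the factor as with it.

A response that survives a deletion makes me ask what the stimulus really was. When respiration is blocked with a reactive compound such as cyanide, the compound can switch on the same promoter by a separate route, so a true relay looks dispensable. In that situation I would compare selective inhibitors and test the compound in cells lacking its target.

Here, though, the block is the loss of COX4 itself. Nothing was added to the cultures, so there is no compound to have a second action, and those controls have nothing to test. The ordinary comparison of four strains answers the question.

I will normalise to stable reference genes and convert the values to a linear scale. The retained response is (double deletion − factor deletion)/(COX4 deletion − parent), and I will give its uncertainty from the replicates. If it is close to one, as it appears to be, I will report that the factor is not required to induce this gene upon loss of Complex IV under these growth conditions.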